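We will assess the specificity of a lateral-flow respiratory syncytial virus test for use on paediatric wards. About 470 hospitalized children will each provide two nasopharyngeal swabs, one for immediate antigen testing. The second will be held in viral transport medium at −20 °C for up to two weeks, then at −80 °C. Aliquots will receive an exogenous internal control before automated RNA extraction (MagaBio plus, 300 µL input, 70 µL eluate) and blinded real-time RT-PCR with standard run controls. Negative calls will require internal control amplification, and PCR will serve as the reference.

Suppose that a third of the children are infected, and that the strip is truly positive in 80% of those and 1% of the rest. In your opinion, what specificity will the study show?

Let's draw the table. Among 470 children, we expect about 157 infected, of whom 125 are strip-positive, and 313 uninfected, of whom three are strip-positive. Measured specificity falls appreciably only if PCR misses some of those 125. Each 1% missed costs about 0.4 percentage points, so we would need to lose around 5% to bring it down to 97%.

Could extraction failure do that? The internal control goes in beforehand, so failed extraction or substantial inhibition gives an invalid result, which we repeat. It would not normally enter the table as a negative.

That control cannot see damage during storage, so we should look at the freezer too. RSV loses infectivity readily at −20 °C, and freezing and thawing disrupt its envelope. But PCR needs only a short stretch of RNA, which is protected by nucleoprotein and survives much better than infectivity. Strip-positive children generally carry roughly a thousand times the PCR detection limit or more, so even a tenfold loss over two weeks would leave them positive. The same margin covers most variation between the two swabs. Any losses should fall mainly on weak, strip-negative infections, which would join the apparent true negatives and barely move specificity.

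We should therefore see a specificity of about 99%, roughly 310 of 313, with a 95% interval of about 97% to 99.8%. An occasional poor second swab might shave off a few tenths of a point, but the study should reflect the strip's real specificity.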